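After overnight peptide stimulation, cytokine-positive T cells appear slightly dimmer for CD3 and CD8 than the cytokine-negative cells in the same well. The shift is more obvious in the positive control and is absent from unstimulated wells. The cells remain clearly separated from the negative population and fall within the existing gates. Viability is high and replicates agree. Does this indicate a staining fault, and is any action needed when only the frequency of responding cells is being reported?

No, this is normal activation, and the staining needs no change. T cells internalise the TCR/CD3 complex when they recognise antigen, and CD8 often falls with it. A shift confined to responding cells, stronger in the positive control and absent without stimulation, is exactly the expected pattern.

It would only affect frequencies if responders dropped outside the CD3 or CD8 gates, causing an undercount. Yours remain inside, so report them as usual after subtracting the matched unstimulated background.

For future runs, keep both gates generous on the dim side. If a stronger response ever approaches the boundary, plot cytokine against CD3 and CD8 on all live singlets to see whether any responders are being clipped.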